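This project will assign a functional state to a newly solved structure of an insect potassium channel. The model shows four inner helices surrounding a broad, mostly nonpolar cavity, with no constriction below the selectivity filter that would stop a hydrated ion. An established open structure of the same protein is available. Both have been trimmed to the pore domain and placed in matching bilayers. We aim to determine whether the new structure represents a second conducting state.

The assignment will rest on simulations with a completely free protein. Fixing the backbone would preserve the experimental model, but can block the small inward helix movements that let a hydrophobic cavity dewet. A closed channel could then carry an open-sized current. Freeing only side chains does not remove this bias.

Both structures will receive identical treatment.

1. We will minimize and equilibrate for about 50 ns with backbone restraints of 1000 kJ/mol/nm² to hydrate the cavity.
2. We will remove all protein position restraints and simulate for at least 200 ns at zero voltage. Runs will continue until cavity water count, Cα distances between opposite inner helices, lining side-chain orientations and hinge hydrogen bonds plateau.
3. We will run five to ten unrestrained replicas of roughly 1 µs in 1 M KCl at 300 mV. The field will be E = V/Lz, with Lz the box height. Current will be I = Ne/t, for N net crossings in time t and elementary charge e.
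4. We will accept compaction only if it is modest, reproducible, absent from the control and leaves the tetramer intact.
5. If lipids enter between subunits, we will report this and add cavity dummy atoms that weakly repel only tail carbons. Hydration and current must match unmodified replicas without entry.
6. We will check that hydration is similar at 150 mV and 0.15 M salt.
7. Resources permitting, we will repeat with restrained inner helices to measure the effect of relaxation. Deposited and relaxed conformations will be reported separately.

A non-conducting assignment requires both hydration and current to be well below the control. The cavity may still hold around half of bulk water density.

This approach has been tested on few channels, so we will compare the assignment with electrophysiology. It cannot establish the physiological closed state and may leave gating at the filter or a bundle crossing unresolved.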